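Exon arrays are meant to detect splicing by subtracting a whole gene's change from each segment's change. I read that mismatched algorithms overstate the gene's change, probably by favouring bright probes, so that ordinary segments appear spliced out of rising genes.

Immunologists, meanwhile, may divide a displayed protein fragment's signal by the total of its carrier molecule. Degrading the source protein can raise both, probably because fragments are scarce, and the increase is understated. Both corrections import their reference's behaviour.

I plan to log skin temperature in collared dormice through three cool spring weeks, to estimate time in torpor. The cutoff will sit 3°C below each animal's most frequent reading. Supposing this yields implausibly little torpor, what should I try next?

My mode is a reference too, and prolonged cold could pull it down just as degradation pushes the carrier total up. Torpor would then pass for normal. Unlike the array's fault, this would be a real shift, which no recalibration could remove.

Switching to the reading before nest departure is tempting. But in cool-climate bats that hides torpor too, since their skin can stay cold for days and through emergence. I suspect dormice might do likewise, so I'll inspect their departures. I'll then try the provisional bat cutoff, the 80th percentile of each animal's pooled readings minus 3°C. I'll accept it only where the plotted percentile lands in clearly warm spells, which must fill more than about a fifth of the record.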